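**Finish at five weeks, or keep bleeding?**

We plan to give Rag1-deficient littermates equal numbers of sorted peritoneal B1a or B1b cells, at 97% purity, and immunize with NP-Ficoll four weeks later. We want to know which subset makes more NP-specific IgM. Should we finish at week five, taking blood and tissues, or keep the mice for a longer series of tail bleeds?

**Best answer**

Host variation is the usual worry, but using littermates limits that. More troubling is that your groups are named for what went in, weeks before you measure anything. Living populations can change identity or be overtaken by a minority, and their output still gets credited to the original label.

B1a recipients can end up carrying both subsets while B1b recipients stay mostly B1b, perhaps through CD5 loss or contaminant outgrowth. Both groups could then respond equally, hiding a real difference. Labs' results are mixed, so check your own mice.

Finish at five weeks, with serum and a counted peritoneal lavage from each animal. Gate B1 cells without CD5, then split them by CD5. Multiply live lavage cells by each subset's fraction of live cells, and plot specific IgM against each count, marking transfer groups. Dividing by total B cells won't do, since that lumps the subsets together. Trust the simple group comparison only if recipients kept their sorted phenotype.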